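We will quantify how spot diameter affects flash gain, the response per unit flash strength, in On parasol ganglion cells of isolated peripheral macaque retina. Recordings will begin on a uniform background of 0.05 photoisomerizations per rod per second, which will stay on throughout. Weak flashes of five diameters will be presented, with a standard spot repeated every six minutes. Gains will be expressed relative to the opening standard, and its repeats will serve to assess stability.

Stability will be assessed from the repeated standard, as proposed. Light history complicates such comparisons in these cells when the reference is darkness, because the slight dip in dark gain shrinks after background exposure. Our measurements all use a dim background on which gain is stable and reproducible.

At each repeat, we will subtract the current preflash baseline and divide by flash strength. Shifts exceeding trial variability will prompt a pause and retest, with exclusion if they persist. All remaining cells will be normalized to their opening standard and analyzed.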